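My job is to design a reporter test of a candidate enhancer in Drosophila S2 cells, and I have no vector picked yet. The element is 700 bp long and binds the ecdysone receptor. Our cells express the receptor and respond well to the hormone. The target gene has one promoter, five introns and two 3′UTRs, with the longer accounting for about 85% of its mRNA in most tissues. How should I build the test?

Most people would ask whether cultured cells supply the right factor, but these have a working receptor. What I need to think about is which parts of the gene I'll be replacing with stock parts. Those are chosen to work as completely as possible, and a process that is already complete cannot be stimulated.

Many ready-made reporters would give me an SV40 polyadenylation site, which lets very few transcripts escape. The fly gene's preference for its long isoform suggests that plenty escape its proximal site. Should the enhancer act by catching those, a stock vector would understate its effect, and I might drop a real regulator.

Enhancers can raise mature mRNA output through better cleavage at weak sites while transcription stays unchanged. The direct evidence is slight, and I can only suspect it in flies, so the design has to ask the question.

I'll put the native promoter before luciferase, with and without enhancer, and make each version with two endings. One will be SV40 late. The other will be only about 100 bp around the proximal site, keeping its upstream and downstream elements, since a whole UTR would bring in stability effects. After equimolar transfection, a processing effect should appear as a greater gain with the proximal ending and less read-through. I'll also disrupt the genomic enhancer and measure isoforms alongside total mRNA, with and without ecdysone.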